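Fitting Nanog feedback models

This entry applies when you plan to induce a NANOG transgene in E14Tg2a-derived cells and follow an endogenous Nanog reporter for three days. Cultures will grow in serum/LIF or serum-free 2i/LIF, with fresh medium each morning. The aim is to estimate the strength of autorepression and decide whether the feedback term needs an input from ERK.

Most people would first set ERK activity to one in serum and zero in 2i, then delete the ERK input if repression appears in both. That selects the wrong model. NANOG represses its own gene in 2i, with or without serum, yet the repression is lost with PD0325901 alone. The zero is also unsafe, as phospho-ERK starts returning some eight hours after a feed of serum-free 2i/LIF.

1. Add serum/LIF with 1 µM PD0325901 and no CHIR99021. This supplies the essential comparison with uninhibited serum/LIF. It keeps phospho-ERK undetectable through 24 hours, while CHIR99021 raises phospho-ERK with increasing dose.

2. Adapt cells for two passages or more. Otherwise the fit may confuse adjustment to the medium with feedback.

3. Blot all three conditions about 2 and 24 hours after feeding, with phospho-ERK and total ERK on one membrane. Outcomes are not the same in every lab, so the model needs our own measurements. An early sample alone would miss a rebound.

4. If neither inhibited culture stays suppressed, try extra PD0325901 or more frequent medium changes, and blot again. The model needs one condition in which ERK remains off for the entire run.

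5. Record induced and uninduced cultures in every medium. Express repression as the ratio of their background-corrected reporter signals within that medium, since baseline Nanog expression differs between media.

6. Assign zero ERK activity only where the blots support it. Give 2i its own parameters, because it differs from the PD0325901-only condition in more than phospho-ERK.

7. Fit versions with and without MEK/ERK-dependent feedback to the two serum/LIF conditions. These differ only by the MEK inhibitor, so they address the question directly.

Keep the ERK input unless repression survives in cultures whose phospho-ERK stays suppressed for all three days.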